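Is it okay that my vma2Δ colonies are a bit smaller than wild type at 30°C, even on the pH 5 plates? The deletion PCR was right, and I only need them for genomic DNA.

Yes, that's normal. Cells without Vma2 have no working V-ATPase and grow more slowly than wild type even at pH 5, which helps them but doesn't fully rescue them. With the deletion confirmed by PCR, you can go ahead with the prep.

Pick an average colony into 5 mL of YPD, ideally buffered to pH 5, and shake at 30°C. Allow about 24 hours, or until the culture is dense, then use your usual extraction. If it looks thin, just spin down more to match your normal pellet size.

Use a fresh plate and freeze a glycerol stock if you haven't already, since vma mutants keep poorly in the fridge.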